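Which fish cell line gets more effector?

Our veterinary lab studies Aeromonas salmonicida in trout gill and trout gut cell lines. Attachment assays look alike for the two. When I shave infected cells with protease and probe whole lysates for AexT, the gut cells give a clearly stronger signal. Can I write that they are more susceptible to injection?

Best answer: Not yet. Your gut cells might swallow several times more bacteria despite identical attachment. Swallowed bacteria are shielded from protease, and their AexT could explain the entire gap.

Repeat the infection on coverslips under identical conditions. Use antibacterial antibodies in two colors, one before permeabilization and one after. Double-labeled bacteria are outside, and single-labeled ones are inside. Count each per cell, since total CFU cannot distinguish them. If the fold difference in AexT resembles that in internal bacteria, suspect uptake, though this is only correlation. Comparable uptake leaves your interpretation plausible.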